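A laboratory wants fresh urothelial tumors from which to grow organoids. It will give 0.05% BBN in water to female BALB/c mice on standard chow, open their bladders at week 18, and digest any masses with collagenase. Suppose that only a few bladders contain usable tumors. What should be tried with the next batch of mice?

A poor harvest from one organ invites longer exposure. That response assumes that tumors have yet to form, although a carcinogen can favor different organs in different hosts. If they are already growing elsewhere, waiting only allows them to kill the donors.

Here, sparse bladder tumors would fit the familiar belief that females respond slowly to BBN. Extending treatment on that belief would cost more animals, while the desired material went out with the carcasses.

BALB/c females on this regimen develop urothelial carcinoma chiefly in the renal pelvis and ureter, though why is unknown. By 17–20 weeks, expect it in well over three quarters of evaluable mice, and regard it as the leading explanation for weight loss or early death.

The next harvest should therefore take place near week 17, or sooner for declining animals. Dissect both kidneys and the full length of both ureters, keep material from each site separate, and fix part of every sample to confirm carcinoma. Keep the chow unchanged, because diet can alter the tumor site. If the organoids must represent bladder cancer, switch to C57BL/6 males. Otherwise, keep the BALB/c females and label cultures from the pelvis or ureter as upper tract carcinoma.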